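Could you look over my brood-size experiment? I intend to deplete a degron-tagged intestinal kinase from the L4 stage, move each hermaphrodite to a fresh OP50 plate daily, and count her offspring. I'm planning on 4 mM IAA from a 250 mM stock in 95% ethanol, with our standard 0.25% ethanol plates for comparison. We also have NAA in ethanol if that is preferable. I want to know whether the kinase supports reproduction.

I would change the plates first, because brood size depends on food. At that dose, both of your stocks give poorer OP50 lawns than NAA's potassium salt (K-NAA) dissolved in water. Underfed mothers could look like a kinase phenotype.

Dissolve K-NAA at 250 mM and keep it at 4°C. Once the agar has cooled to roughly 50°C, stir in 4 mL per liter for 1 mM. Pour plain controls alongside.

Next, count a few broods on both 1 mM K-NAA and 1 mM IAA, with untagged mothers and solvent controls for each. These auxins can produce different phenotypes, with no consistent winner, so a normal brood on one doesn't clear the kinase.

Your ethanol control also needs correcting. Multiply the stock's ethanol percentage by final auxin concentration over stock concentration. Your proposed plates contain 95 × 4/250 = 1.52%, six times your control. The 1 mM pilot needs 0.38%.

Build the main experiment around 1 mM K-NAA, switching to IAA only if it shows the defect better with equal food.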